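Can you blind a protein by removing the residue it sees with? People try this with C450A in the light sensor AsLOV2. But give bacterial transcription factors containing that mutant hours of blue light, and they switch off regardless, probably because the flavin inside has another way to react. Removing the famous mechanism needn't remove the response.

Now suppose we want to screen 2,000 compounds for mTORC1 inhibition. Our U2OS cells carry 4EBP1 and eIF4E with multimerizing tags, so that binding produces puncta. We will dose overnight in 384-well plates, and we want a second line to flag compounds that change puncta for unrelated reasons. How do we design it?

We are asking for our own blind sensor, and a few substitutions may leave it partly sighted. You might choose alanines at T37, T46, S65 and T70, called 4A. Think of those as the missing cysteine, and of mTORC1 as the light. If any regulation survives, real inhibitors will move both lines, and we will throw them away.

And 4A can gain puncta upon inhibition, probably through additional sites, so don't take it for an always-on counter-screen. Results vary across labs, so test it. For constitutive puncta, change every serine and threonine to alanine, or use the less examined alanine replacement of the RAIP docking motif. Since a saturated line can hide aggregation, add the nonbinding mutant Y54A/L59A. Give each line vehicle or 50 nM Torin1 for 12 hours, and require your always-on line to score equally high in both.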